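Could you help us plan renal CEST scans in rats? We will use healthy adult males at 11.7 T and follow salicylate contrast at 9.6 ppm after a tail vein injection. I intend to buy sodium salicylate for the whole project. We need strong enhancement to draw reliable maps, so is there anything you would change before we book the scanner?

Try aspirin DL-lysine before committing. It is easy to dismiss because aspirin is invisible to CEST until deacetylated. Yet in healthy male mice at your field, 100 µL of 300 mM intravenously yields roughly triple the renal contrast of equimolar sodium salicylate, with no later peak. Whether rats share that benefit is an open question, so run a pilot.

1. Agree on a rat dose with your veterinarian and monitor for toxicity. The mouse dose, around 240 mg/kg of aspirin, is high and cannot be assumed tolerable.
2. At your intended dose, give a few rats each equimolar aspirin DL-lysine, sodium salicylate, or salicylate plus DL-lysine.
3. Acquire images at ±9.6 ppm with 3 seconds of 6 µT saturation, before injection and for at least 60 minutes afterward.
4. Compare baseline-subtracted kidney asymmetry, checking that muscle stays flat.

If aspirin beats both alternatives, buy it. If added lysine closes the gap, either lysine preparation will serve. If sodium salicylate does at least as well, place your original order.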